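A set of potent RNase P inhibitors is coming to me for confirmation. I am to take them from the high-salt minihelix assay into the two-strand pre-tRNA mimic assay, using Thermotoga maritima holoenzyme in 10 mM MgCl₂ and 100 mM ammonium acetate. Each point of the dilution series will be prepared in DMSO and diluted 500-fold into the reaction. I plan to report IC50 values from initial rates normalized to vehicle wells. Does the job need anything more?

The thing to consider in this transfer is how much DMSO reaches the enzyme. With the minihelix in high Mg²⁺ and salt it can take 30%, whereas the working limit with the mimic in this buffer is around 2%. Someone who carries over a screening level of 10% can suppress cleavage and then conceal the loss by normalizing. Doses that need so much solvent are the reason to turn to PEG 200.

My dilution is 500-fold, which gives 0.2% DMSO at every dose, including the highest. That is a tenth of the practical limit, and I am using the very enzyme, substrate and buffer to which that limit applies. A different solvent would gain me nothing.

I will make the serial dilutions in DMSO and give the vehicle wells the same 500-fold dilution of neat DMSO, so that all reactions match. Then I will measure the initial slopes, divide them by the mean vehicle slope and fit the IC50 values as planned.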